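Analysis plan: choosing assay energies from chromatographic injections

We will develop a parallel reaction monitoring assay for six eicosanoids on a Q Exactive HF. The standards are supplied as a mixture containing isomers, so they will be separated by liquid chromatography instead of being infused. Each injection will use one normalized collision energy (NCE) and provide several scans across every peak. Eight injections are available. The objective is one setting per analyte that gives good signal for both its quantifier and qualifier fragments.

The first three injections will use NCE 10, 18 and 20. Eicosanoid spectra on this instrument are often nearly constant below about 18, so stepping upward from the minimum could spend half the injections on duplicate information. Because that boundary is not established for every compound, we will verify it for each analyte.

Ions will be extracted within 5 ppm and normalized to their scan's summed intensity. Scans across each peak will provide the scatter. If 10 and 18 agree and 20 departs from them, the remaining injections will use 22, 24, 27, 32 and 40. Disagreement between 10 and 18 will move some injections lower. Agreement among all three will move the closely spaced settings higher.

Each fragment will be fitted with a shifted, scaled log-normal curve, excluding energies below its analyte's plateau edge and retaining at least five distinct energies. Residuals will be inspected for trends at both ends. The assay setting will maximize the product of the quantifier and qualifier curves, with the search confined to the measured range above the edge.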